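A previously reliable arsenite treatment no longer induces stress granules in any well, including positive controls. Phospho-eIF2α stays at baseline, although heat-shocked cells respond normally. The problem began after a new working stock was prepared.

The new working stock is almost certainly at fault. Flat phospho-eIF2α means the cells aren't experiencing arsenite stress, while the heat shock response shows that they can still respond.

A dilution or unit error is likeliest, followed by the wrong bottle, particularly sodium arsenate, which is much less potent. If you diluted it from an old master solution, that may have oxidized to arsenate.

Make a fresh stock from sodium arsenite powder or buy a ready-made solution. At 129.9 g/mol, 100 mM is 13 mg/mL in water, and a 1:200 dilution gives 500 µM. Weigh it in a fume hood and collect everything as arsenic waste. Compare fresh and suspect stocks at 500 µM for 45 to 60 minutes, with untreated and heat-shocked controls. If the fresh one works, discard the other and freeze single-use aliquots.

If both fail, try a neighbouring lab's working arsenite and check for recent medium additives, especially N-acetylcysteine or other thiols, which blunt the response. Then thaw an early-passage vial, since arsenite acts through HRI and heat shock can use other eIF2α kinases.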